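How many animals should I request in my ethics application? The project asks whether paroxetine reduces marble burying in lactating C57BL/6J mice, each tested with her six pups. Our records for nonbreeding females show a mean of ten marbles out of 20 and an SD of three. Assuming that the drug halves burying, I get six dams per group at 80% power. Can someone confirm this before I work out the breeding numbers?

Your calculation assumes a five-marble drop, but dams with pups bury only about one to begin with. No sample size makes that drop possible, and switching cages will not restore the behavior.

Write a brief separation into the application. The pups stay warm in another room while the dam has 30 minutes to acclimate and 20 minutes with the marbles.

Then request a pilot of untreated dams with and without litters, because the available evidence is thin. Subtract the pups-present mean from the separated mean, decide what fraction of that gap you need to detect, and use n ≈ 16 × (SD / expected difference)² per group, with the separated dams' SD. If the target difference equals that SD, you need 16 per group. If it is half the SD, you need 64. Base your breeding numbers on that figure.

Budget for dose finding in mothers too. Repeated low-dose citalopram can remove nearly the whole gap in separated dams while doing nothing in nulliparous mice, so nonbreeders may also mislead you about paroxetine.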